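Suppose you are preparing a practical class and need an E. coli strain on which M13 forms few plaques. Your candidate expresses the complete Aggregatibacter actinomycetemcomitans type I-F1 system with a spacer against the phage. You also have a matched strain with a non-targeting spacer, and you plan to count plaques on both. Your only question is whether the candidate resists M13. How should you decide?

The usual comparison is between targeting and non-targeting lawns, and its weakness is that changing the spacer takes away both target binding and target destruction. That matters when someone wants to compare Cas2/3 mutants. In this system, bound Cascade holds down M13 plaques by itself, so a broken nuclease can appear to work. That person needs a plasmid transformation assay, with Cascade alone as the baseline.

But look at what you are asking. You want to know whether the strain resists the phage. A strain protected by binding is resistant, and so is a strain protected by binding and cutting. Either will serve your class, and you are making no claim about the nuclease.

So induce both strains alike, plate dilutions of one phage stock on replicate lawns, and calculate each titer as plaques divided by the volume plated and the dilution fraction. Divide the candidate's titer by the control's to get the efficiency of plating. If it falls well below one across your replicates, call the strain resistant and use it for the class.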